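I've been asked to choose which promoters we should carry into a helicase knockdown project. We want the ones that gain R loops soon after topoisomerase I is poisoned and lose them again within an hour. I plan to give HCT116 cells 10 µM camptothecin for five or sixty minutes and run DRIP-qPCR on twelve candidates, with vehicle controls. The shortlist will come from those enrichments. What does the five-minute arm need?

A shortlist made from cells lysed straight out of the drug could omit exactly the promoters we want. At selected loci, immediate lysis after this pulse hides transient gains and weakens persistent ones.

So I'll remove the drug, wash with PBS and give the five-minute dishes 15 minutes in drug-free medium before lysis, timing their vehicle controls identically. Hybrids might also grow during that wait, so the enrichments may misstate what was there at minute five. I'll report the interval and shortlist on reproducible gains, without ranking promoters by small differences in size.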